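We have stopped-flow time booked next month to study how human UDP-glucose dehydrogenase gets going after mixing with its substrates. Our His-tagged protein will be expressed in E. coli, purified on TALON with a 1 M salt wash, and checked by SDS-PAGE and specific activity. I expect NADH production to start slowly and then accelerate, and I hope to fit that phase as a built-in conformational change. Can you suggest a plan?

Change the purification before you model that phase. The slow start you expect is caused by UDP-4-keto-xylose, which accompanies the enzyme out of E. coli and holds it in an inactive hexamer. Molar salt won't dislodge it, and neither of your quality checks will reveal it. It also inflates the apparent UDP-glucose Km about twofold and likely underlies a far larger rise for NAD+.

Finish your usual column washes, then switch to 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Keep glycerol out, since it complexes borate and pulls the pH down. Once the nucleotide peak at 260 nm has cleared, elute with 300 mM imidazole in 50 mM Na/K phosphate, pH 7.8, and dialyze. The enzyme keeps its activity.

On the instrument, follow 340 nm with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. The lag should be gone. As a positive control for detecting one, preincubate a separate sample for five minutes in 1 µM UDP-xylose.

Base your mechanism on the stripped enzyme, and treat the lag that borate removes as inhibition.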